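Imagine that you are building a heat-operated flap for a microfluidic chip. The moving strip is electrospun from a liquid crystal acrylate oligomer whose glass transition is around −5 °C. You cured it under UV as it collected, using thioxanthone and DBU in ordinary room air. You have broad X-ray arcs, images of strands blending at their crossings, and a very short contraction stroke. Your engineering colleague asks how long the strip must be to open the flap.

You could divide the required travel by the strain you measured. But you might then be designing the whole chip around a curing problem. Those strands remain liquid until they crosslink, and while they wait, they merge and lose orientation. So first remake the strip on a drum warmed to about 50 °C.

Why would we heat something that already flows too much? Because the reaction responds too. We think the ends move more freely, propagation speeds up and oxygen interferes less, so the network sets sooner.

Begin by finding the uncured clearing point, and keep beneath it. Aim an infrared lamp at the drum, hold the chamber around 26 °C, run the surface at about 8 m/s, and supply 0.4 W/cm² at 365 nm. For every gram of oligomer, add 80–160 mg of thioxanthone and 120–200 mg of DBU.

Keep reactive ends plentiful by joining short diacrylates with a tetrathiol. Twice the moles of tetrathiol divided by the moles of diacrylate gives R, which must stay under 0.5. Try 0.3 g/mL in chloroform, raising concentration and branching for shorter precursors. Then change precursor length to move the theoretical crosslink density, (4 − 3R)/(2Mn + RM), through the neighborhood of 1 mmol/g. Mn is the molar mass of your precursor, and M is that of your tetrathiol. Too few links cannot hold orientation, and too many prevent motion.

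I cannot promise how much warming will buy you, because the evidence is slim and the best temperature is unknown. Make an unheated partner for each mat. Wash both in dichloromethane, inspect shape in the electron microscope, and inspect order separately between polarizers. Follow with X-ray scattering and unloaded heating and cooling cycles.

Now take the better mat, measure its strain under the flap's load, and divide the required travel by that. That gives your colleague a minimum length.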